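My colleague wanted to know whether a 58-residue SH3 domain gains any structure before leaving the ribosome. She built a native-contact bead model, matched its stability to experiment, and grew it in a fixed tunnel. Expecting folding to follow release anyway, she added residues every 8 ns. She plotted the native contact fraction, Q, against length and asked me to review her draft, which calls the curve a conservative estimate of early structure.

A confined chain has to diffuse outward to make space for each new residue. If additions outrun that movement, the chain appears to bunch up, pressing native partners together. Her curve could therefore be an overestimate, even if the domain only finishes folding after release.

I would ask her first to time the escape of released chains. An interval far shorter than that time is a warning, although only a rough one. The real test is to repeat the growth at 80 ns per residue, using about 40 independent runs per setting, and overlay mean Q at every length with error bars. If the curves agree, 8 ns is acceptable. Otherwise, she should test 80 against 800 ns and report the fastest setting that reproduces its tenfold slower partner.

Support for the bunching explanation is slim and indirect, so she should verify it before putting it in print. It predicts that any surplus contacts will fade when elongation is paused. Until the rate is checked, the word "conservative" should go.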